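Two weeks of blue light pulses, driving an enzyme that makes cAMP, can correct cell fates in mutant brain organoids. The enzyme works in the cytosol as well as in cilia, although the cytosolic version is meant as a negative control. Sustained output possibly floods both compartments.

Likewise, some damaged versions of the plant immune receptor RPS4 still kill leaf cells when overexpressed whole with their partner. Excess may compensate, though the cause is unresolved. Both cases warn that heavy supply can blur distinctions.

**Exercise**

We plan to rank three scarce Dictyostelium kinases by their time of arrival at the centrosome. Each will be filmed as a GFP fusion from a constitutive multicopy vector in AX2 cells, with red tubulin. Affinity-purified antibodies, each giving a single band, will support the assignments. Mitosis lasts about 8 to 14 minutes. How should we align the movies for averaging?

**Solution**

Alignment can only help if the differences survive, and overproduction tends to flatten them. Here cell-cycle stages take the place of the organoid's compartments, and the three kinases that of the receptor variants. All three might appear present from the outset, concealing a real sequence. Antibodies could echo that picture by cross-reacting with permanent centrosomal proteins. With a separate possible artefact behind each method, agreement proves neither right.

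First make an mNeonGreen knock-in for each gene, under its native promoter, and check its health. Brighten dim lines with tandem tags, never with stronger expression. Film every 15 seconds, taking interphase microtubule breakdown as zero. For early arrivals, divide arrival time by that cell's time to anaphase, so that negative values precede mitosis. Report the mean, standard deviation and cell number for each knock-in.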